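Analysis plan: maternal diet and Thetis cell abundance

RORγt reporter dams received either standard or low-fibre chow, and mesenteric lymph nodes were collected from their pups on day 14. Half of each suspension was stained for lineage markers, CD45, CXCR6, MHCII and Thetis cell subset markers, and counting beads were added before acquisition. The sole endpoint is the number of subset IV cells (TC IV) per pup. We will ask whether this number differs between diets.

The choice of gate depends on the subset being counted. Requiring RORγt signal causes a large undercount when the target is total TC I, whose expression is so weak that nearly half appear reporter-negative in these nodes at two weeks. Our endpoint is TC IV, which express more RORγt, so the conventional gate is appropriate.

We will select live CD45+ singlets, exclude lineage-positive and CXCR6+ events, and retain RORγt+ MHCII+ cells. A reporter-free pup will define the reporter threshold. TC IV will then be identified with the panel's usual subset markers. The analyst will apply the same boundaries to both groups without knowing the diet assignments.

For each pup, the total will equal TC IV events × (beads added ÷ beads acquired) ÷ 0.5, since half the suspension was stained. No adjustment will be made for reporter-negative cells.

Because diet was assigned to dams, we will compare litter means and report the difference with a confidence interval. Individual pup counts will be plotted alongside those means.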